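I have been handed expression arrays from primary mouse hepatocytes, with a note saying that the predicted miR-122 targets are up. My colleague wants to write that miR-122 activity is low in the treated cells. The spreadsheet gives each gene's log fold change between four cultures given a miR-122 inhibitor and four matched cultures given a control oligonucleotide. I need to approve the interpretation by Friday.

When would high targets mislead me? That happens when one set of genes is compared with other genes inside a single profile. There, miRNAs with elevated targets are not detectably scarcer than those whose targets sit at background, and the elevation may reflect the long, GC-poor 3′UTRs that such sets tend to have.

These numbers, though, compare each gene with itself under inhibitor and control. Its fixed properties are on both sides of the ratio, so its baseline level cancels. A rise here can be read in the ordinary way, as lost repression.

I will keep the expressed genes, pick out the conserved miR-122 targets, and compare their fold changes with those of genes lacking a site, using a one-sided Wilcoxon test for an increase. I will also plot both cumulative distributions and make sure that no single culture drives the shift.

If the rise holds, I will approve the statement that the inhibitor reduced miR-122 activity and relieved repression of its targets.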